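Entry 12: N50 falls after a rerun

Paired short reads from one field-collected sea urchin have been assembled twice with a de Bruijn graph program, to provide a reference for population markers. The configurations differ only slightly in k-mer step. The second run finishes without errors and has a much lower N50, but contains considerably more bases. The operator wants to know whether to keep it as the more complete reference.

Likely cause: In a diploid with around 1% heterozygosity or more, one small change can shatter an assembly. It may grow by about half, probably through separately assembled alleles, while losing real sequence. Extra bases therefore do not establish completeness.

Diagnosis:

1. Obtain haploid size and heterozygosity from the k-mer spectrum of the raw reads.
2. Total each assembly at 200 bp and 1 kb cutoffs. A steep drop is a warning.
3. Run the decisive check by mapping reads to each version, removing duplicates, calling variants, and computing SNPs per base. Expected depth is roughly the mapped bases divided by haploid size.
4. Read excess length with low depth and low heterozygosity as expansion, since reads settle on their own allele. Regions high in both depth and heterozygosity suggest collapsed copies.

Remedy: Reassemble across adjacent settings and use a contiguous result that agrees with the spectrum. Deleting short contigs only hides the fault. Low BUSCO duplication does not clear a run, because broken copies may score as fragmented or missing.

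Limits: The evidence for these magnitudes is narrow, so locate the failing settings with your own reads.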